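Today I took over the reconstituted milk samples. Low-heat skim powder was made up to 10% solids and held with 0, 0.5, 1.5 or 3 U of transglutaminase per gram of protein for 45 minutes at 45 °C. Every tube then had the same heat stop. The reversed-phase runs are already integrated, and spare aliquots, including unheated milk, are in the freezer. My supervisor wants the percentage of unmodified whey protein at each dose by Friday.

Dividing the integrals would take minutes, but would I be counting only whey? Cross-linked products probably land in the same elution windows, which would explain how these peaks can gain area while monomer is lost. Supposing the reacted casein amounted to twice the whey protein, just a twentieth of it could mask a tenth of the whey, given equal detector response.

I will still normalise to the heated zero-dose tube. An excess over one beyond replicate scatter exposes interference, while a flat series leaves the question open.

My time is best spent thawing the spares for non-reducing SDS-PAGE. I will use a 4–20% gel with milk protein standards at several known loads, so I can calibrate band intensity. Percentage remaining is then 100 × treated monomer/control monomer for each whey protein. The unheated aliquot will show what the heating cost.

If the bands fade with dose and the peaks do not, I will report modification. If the gel is not ready by Friday, my supervisor gets peak areas clearly marked “preservation unconfirmed”.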